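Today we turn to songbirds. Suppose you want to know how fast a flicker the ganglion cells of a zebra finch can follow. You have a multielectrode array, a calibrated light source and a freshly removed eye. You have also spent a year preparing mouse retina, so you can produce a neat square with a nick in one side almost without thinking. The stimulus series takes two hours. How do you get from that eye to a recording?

The decision that deserves most of your attention is the final piece: make it round, and take it from tissue that has never folded. Mouse retina normally tolerates your square. In bird retina, a minor injury can start spreading depression, a wave of depolarisation moving a few millimetres per minute. Corners tend to trigger it even in raised magnesium, so one corner can cost you the whole array.

Work under infrared light in oxygenated, high-magnesium Ringer. Open the eye with as few cuts as you can, halve it dorsoventrally and remove the vitreous. Take a full-thickness, central dorsal slab about 4 mm square. Stay clear of the pecten, optic disc and area centralis, where axon bundles and a thick inner limiting membrane hinder recording.

Lay the slab on filter paper with the ganglion cells down, and rest the paper briefly on absorbent tissue. As the retina flattens, watch where it folds. Peel away the sclera, choroid and pigment epithelium, resubmerge the paper and free the retina.

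Now cut 2–3 mm from an area that never folded. If only a smaller area qualifies, take that. Round every corner before transfer, and record orientation in a sketch, with no nicks or slits. A biopsy punch is tempting, but it is untested here and might crush the rim.

Carry the piece on a spoon, steadying its margin with forceps. In the chamber, trim off the gripped tissue, keeping the curve smooth. Brush it into position, ganglion cells down, wick off the fluid, and add Ringer on top the moment it meets air. Allow about 30 minutes for attachment, and perfuse with normal-magnesium Ringer at 37 °C.

This advice comes from experience with young chicks, without a controlled test of shape, so verify it in your finch. Repeated flashes should give stable responses everywhere. If a milky front advances, search its origin for a corner, fold or grip mark, and fix that next time.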